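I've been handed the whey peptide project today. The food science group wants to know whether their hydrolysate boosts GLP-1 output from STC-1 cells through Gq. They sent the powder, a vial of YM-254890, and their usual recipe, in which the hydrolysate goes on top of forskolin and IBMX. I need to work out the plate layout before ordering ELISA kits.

What would a drop with YM mean? In GLUTag cells, even 100 nM cuts forskolin/IBMX-driven release by itself, so I could wrongly credit the peptides with Gq signaling. Release driven by 300 nM of the phorbol ester PMA escapes, making that my first candidate.

I can't assume STC-1 cells match, so plate one will compare both stimuli with and without YM, leaving out the hydrolysate. I'll keep a spared stimulus that still reveals the boost, then ask whether YM shrinks the percentage gain over each group's own stimulus-only wells.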